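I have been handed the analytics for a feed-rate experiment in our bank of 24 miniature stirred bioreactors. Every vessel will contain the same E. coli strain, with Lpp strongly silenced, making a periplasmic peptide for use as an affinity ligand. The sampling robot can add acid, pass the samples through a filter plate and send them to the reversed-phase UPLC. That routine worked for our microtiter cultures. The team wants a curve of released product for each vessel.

Most people would first spike some standard into reactor supernatant, see a good peak and let the robot run. But that only tells me that free peptide survives the routine. With so little Lpp, these cells will shed outer membrane vesicles, and the product is probably inside them. Acid may leave it there, and the filter may remove it. I could get nearly flat curves from productive vessels. Their small size does not make them equivalent to microtiter wells.

So I need aliquots taken before the acid and filter, with only the cells spun out. I will heat these in SDS buffer and run dilutions on Tricine gels, including purified standards and preinduction supernatant each time. From the intact Coomassie bands within the linear range, micrograms divided by microliters of original supernatant gives me g/L.

The vesicle explanation is not proven, and gels are noisier, so I will also run UPLC on matching early, middle and late samples from each feed condition. If they agree within replicate error throughout, the robot takes over. Until then, I plot gel values.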